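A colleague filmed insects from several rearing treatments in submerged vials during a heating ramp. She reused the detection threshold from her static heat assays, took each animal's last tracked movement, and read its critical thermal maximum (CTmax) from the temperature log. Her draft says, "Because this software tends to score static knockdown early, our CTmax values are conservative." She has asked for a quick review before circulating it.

The word "conservative" should go, because these values are more likely to be too high. Static scores run early when faint twitches fall below the threshold. A long recording in warming water also gives bubbles, debris and flicker many chances to exceed a threshold set under other conditions, and just one detection after coma moves the endpoint later. That probably outweighs the missed twitches. The error is the delay multiplied by the heating rate, so six minutes at 0.5 °C per minute would add 3 °C.

This expectation rests on limited evidence, and she should measure the bias on her own ramp. She should run dead insects through the full temperature range and reset the threshold from those recordings. Next, she should plot activity against temperature and watch the footage behind any endpoint well after activity collapses. Finally, she should hand-score animals from every treatment, subtract those values from the automated ones, and test whether the difference departs from zero or varies among treatments. Meanwhile, the draft should present the values as relative measures that may overestimate CTmax.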